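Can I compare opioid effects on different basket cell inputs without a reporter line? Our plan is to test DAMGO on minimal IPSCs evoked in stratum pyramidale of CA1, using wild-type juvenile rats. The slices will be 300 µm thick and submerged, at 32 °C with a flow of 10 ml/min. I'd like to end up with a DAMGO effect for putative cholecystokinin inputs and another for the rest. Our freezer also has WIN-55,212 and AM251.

Sort each input with a 2-minute pulse of 1 µM WIN, wash it out in plain ACSF, and then give DAMGO. You won't need the AM251 to end the pulse.

People usually save WIN for the end because they expect it to stay in the slice. That would make your grouping depend on how completely each input recovered from DAMGO, the very drug you are comparing. In your preparation, with that fast, warm perfusion, the brief pulse takes about 40% off a CB1-sensitive IPSC, and the response is back after roughly 5 minutes of washing.

Collect 5 minutes of baseline at one stimulus every 10 seconds. End the pulse on time without waiting for a plateau. Average the sweeps spanning the dip, counting failures, and set them against equally long stretches of baseline. A dip beyond that ordinary scatter marks a putative cholecystokinin input.

Drop recordings that never regain a steady baseline amplitude. For the others, express the IPSC in DAMGO as a fraction of its value just beforehand, and compare the two groups.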